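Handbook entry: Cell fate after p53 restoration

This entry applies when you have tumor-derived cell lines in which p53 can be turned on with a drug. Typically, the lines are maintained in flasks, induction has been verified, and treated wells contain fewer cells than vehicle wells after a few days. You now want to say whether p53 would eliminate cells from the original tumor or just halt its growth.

1. Measure death in Matrigel-embedded colonies, because cells that undergo p53-driven apoptosis in tumors may only arrest on plastic.
2. Run matching monolayers. Findings vary between labs, so check whether format matters for your lines.
3. After 72 hours of inducer or vehicle, stain with calcein AM and ethidium homodimer. Leave gels intact, since extraction can lose dead cells.
4. Call apoptosis only if dead / (live + dead) and cleaved caspase-3 in parallel wells both exceed that format's vehicle values, since dye alone cannot identify apoptosis.
5. Report both formats, because "arrest only" may describe just the dish.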